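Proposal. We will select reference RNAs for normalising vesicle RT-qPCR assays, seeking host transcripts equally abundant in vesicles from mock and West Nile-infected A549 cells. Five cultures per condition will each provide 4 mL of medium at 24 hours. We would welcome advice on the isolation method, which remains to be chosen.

Review. Your volumes favour bulk recovery, which credits the target with whatever accompanies it. Unequal carryover then distorts comparisons, as when loose pigment on purified photosynthetic complexes mimics a mutation's effect on their built-in pigments.

Here virions will join only the infected pellets. Any host RNA they contribute would inflate those values, so you could reject a perfectly stable reference.

Fortunately, heat disrupts these virions more readily than vesicles. Give every clarified sample, including mocks, 1 U/mL RNase A without detergent, followed by an hour at 56°C. Don't omit the enzyme, as heated medium retains viral RNA traces even when no longer infectious. Spin for 15 minutes at 3,000 × g and precipitate the supernatant. Confirm clearance by RT-PCR and plaque assay before ranking candidates.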